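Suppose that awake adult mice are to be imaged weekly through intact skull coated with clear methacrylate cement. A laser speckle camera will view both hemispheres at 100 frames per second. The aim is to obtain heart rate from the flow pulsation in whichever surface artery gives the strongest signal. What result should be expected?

The light must cross a layer that solidifies without waiting for the operator. Bubbles and drying defects can become permanent in such layers, so parts of this window may be unreadable. In bilateral connectivity mapping, each lost pixel also disqualifies its opposite number, which favours NOA61, an adhesive that can be cleared of bubbles before UV curing.

Such losses matter when the answer belongs to particular locations. Here, every artery pulses at the rate of the same heart, and any visible one will serve. A stationary patch can hide a vessel, but cannot change the frequency in another.

Expect a peak at roughly 10 Hz, varying with arousal, whether or not there are patches. Cement performs differently in different laboratories, so see what each window shows when choosing the artery, and proceed with the ordinary methacrylate preparation.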